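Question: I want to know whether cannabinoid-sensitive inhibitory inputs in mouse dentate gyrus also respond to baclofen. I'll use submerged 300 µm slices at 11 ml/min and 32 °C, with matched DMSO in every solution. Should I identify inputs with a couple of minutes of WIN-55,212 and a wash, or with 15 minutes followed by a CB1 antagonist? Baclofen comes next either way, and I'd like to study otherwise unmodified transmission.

Best answer: People will warn you about solvent effects, but constant DMSO keeps those out of the comparison. The real choice is how hard to push a test that only has to say yes or no, when the sample is needed again. Hydrophobic molecules become difficult to rinse away after long contact, probably because more of them settle into the tissue. Displacing one with a blocker just changes what is sitting on the receptor.

Your second option thus gives a clearer label, but measures baclofen with CB1 receptors blocked. If those receptors are tonically active, release could even rise above its starting level, and you'd be reporting altered transmission as normal.

I'd take the first option, because a partial response can identify the input and still wash out. The recipe comes from limited work in juvenile rat CA1: 1 µM WIN for 2 minutes, at 10-12 ml/min and about 32 °C. There, sensitive inputs dip to around 60% of baseline and come back after some 5 minutes in plain solution.

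Your species and region differ, so check it in a few pilot cells. Stimulate every 10 seconds, average the dip with failures included, and see whether the mean settles back into its baseline range. If it does, follow with baclofen and omit the antagonist. If it doesn't, move WIN to the end.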